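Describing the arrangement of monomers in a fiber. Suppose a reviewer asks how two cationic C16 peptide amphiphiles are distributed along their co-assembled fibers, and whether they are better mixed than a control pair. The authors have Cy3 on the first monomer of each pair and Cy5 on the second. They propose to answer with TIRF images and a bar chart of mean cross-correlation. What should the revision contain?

Image each pair with the dyes reversed as well before claiming from micrographs that one mixes better. Use several independent preparations, handled together, and see whether their means differ clearly more between assignments than among repeats. In these fibers, reversal changes both the average correlation and its distribution, even with 5 mol% C-terminal labels. The dyes may perturb assembly differently, though optics or preparation differences could also be responsible.

Images do answer the coarse question of shared fibers, separate fibers or large blocks. The finer comparison is made by default on unlabeled monomers, mixed before assembly.

First measure circular dichroism of fully assembled samples near 220 nm, across compositions at 40 µM total. Clear deviation from the composition-weighted pure signals suggests mixing, while additivity is compatible with segments in shared fibers. Then dilute equimolar and pure fibers 100-fold from 4 mM into D2O, confirming that they remain intact. Follow each monomer's fully deuterated fraction by mass spectrometry for minutes to days. Convergence relative to the pure fibers points to mixing.

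The reply should present images for overall arrangement and replace the bar chart with this qualitative comparison.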